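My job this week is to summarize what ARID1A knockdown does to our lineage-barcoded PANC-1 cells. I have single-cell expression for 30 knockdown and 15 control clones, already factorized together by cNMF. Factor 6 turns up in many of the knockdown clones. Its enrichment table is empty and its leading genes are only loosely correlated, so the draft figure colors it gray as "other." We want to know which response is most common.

Factor 6 could mark cells that each derepress different genes, so "other" might hide our answer. I will measure how well its highest-usage cells correlate over its top 20 genes, and whether clones with higher usage spread farther around their centroids. Then I will shuffle each gene independently, refit at the same rank 30 times, and score those factors against the same observed spread. Lower similarity and a stronger dispersion correlation than the null would suggest variability. That label also needs depth matching and independent support, such as ATAC entropy. Another line may show it through different genes.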